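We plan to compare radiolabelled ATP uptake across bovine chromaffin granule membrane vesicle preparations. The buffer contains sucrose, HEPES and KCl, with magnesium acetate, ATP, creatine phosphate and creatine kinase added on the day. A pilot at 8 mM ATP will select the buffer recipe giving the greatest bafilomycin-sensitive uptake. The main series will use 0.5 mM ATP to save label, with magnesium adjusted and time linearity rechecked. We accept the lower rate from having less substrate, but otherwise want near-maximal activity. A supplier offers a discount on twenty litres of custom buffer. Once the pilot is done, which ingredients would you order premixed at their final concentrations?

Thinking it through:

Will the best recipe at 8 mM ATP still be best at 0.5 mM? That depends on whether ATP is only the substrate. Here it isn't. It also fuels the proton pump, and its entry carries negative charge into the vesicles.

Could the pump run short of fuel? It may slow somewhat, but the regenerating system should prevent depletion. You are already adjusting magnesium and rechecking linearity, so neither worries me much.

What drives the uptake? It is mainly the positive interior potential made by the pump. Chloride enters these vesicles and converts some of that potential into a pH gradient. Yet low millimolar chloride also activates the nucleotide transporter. So KCl is a regulator here, and its dose matters.

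Could the right dose depend on ATP? Both are anions acting on the same transport system, and you are cutting one sixteenfold while holding the other fixed. Chloride that suits 8 mM ATP might well be excessive at 0.5 mM.

Is it in practice? Here I rely on what has been measured in these vesicles, though the evidence is thin. The optimum falls with ATP, from roughly 10 to 20 mM chloride at your pilot's level to about 5 mM at 1 mM ATP. Above the optimum, uptake drops far more than the modest loss of potential can explain. Why the peak moves is unsettled, but your pilot's KCl will probably inhibit the main series.

Would your checks notice? No. The remaining uptake could be linear and sensitive to bafilomycin, and every preparation would share the same buffer. You would put the loss down to the lower substrate concentration that you had already accepted.

What can safely be ordered, then? Premix only sucrose and HEPES, whose jobs hardly change with ATP, and have the pH set without chloride. Titrate KCl separately at 0.5 mM ATP, trying 0, 2, 5, 10, 15 and 20 mM against matched bafilomycin blanks. Use the peak, and find it again whenever you change ATP.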